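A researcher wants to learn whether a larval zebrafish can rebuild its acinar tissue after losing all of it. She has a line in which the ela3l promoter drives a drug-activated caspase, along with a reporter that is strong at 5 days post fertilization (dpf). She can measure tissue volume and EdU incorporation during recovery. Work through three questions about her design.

1. What is the usual starting point, and why does it fail? Dosing at 5 dpf follows reporter brightness, but the tissue is still multiplying quickly. Around a twentieth remains, probably from cells expressing the caspase too late, and regrows early.

2. What should she do instead? She should let proliferation decline, then give 5 µM AP20187 over 7–9 dpf.

3. What indicates success? Acinar cells, including EdU-labeled ones, are virtually missing 2–4 days after washout. Recovery follows later, apparently from ela3l-negative progenitors, an origin she would need lineage tracing to confirm.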